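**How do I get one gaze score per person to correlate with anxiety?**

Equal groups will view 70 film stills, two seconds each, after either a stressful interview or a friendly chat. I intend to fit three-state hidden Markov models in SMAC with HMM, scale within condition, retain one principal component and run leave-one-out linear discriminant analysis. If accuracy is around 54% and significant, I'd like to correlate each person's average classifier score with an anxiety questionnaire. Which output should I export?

The usual route is to fit once, permute the labels and export the scores if p is below 0.05. Its flaw is that every permutation reuses the same fitted models. For two-second gaze on film stills analysed as you describe, a different random seed gives different fits, shifts mean accuracy by a few percentage points and changes whether weak classification is significant. Averaging over many stills does not prevent this. Before correlating anything, establish that the classifier reliably separates your conditions.

1. Stop scaling each condition separately, since that puts label information into the features. Learn the scaling, component and classifier from each training fold and apply them to the person held out. The size of the swings after this repair is an open question, which the next steps answer for your data.
2. Write down ten seeds and refit every model under each.
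3. Generate 2,000 label shuffles, keeping all of a participant's recordings together. Cross-validate every seed with the true labels and that same set of shuffles.
4. Calculate p = (b + 1)/2,001, where b counts shuffles whose mean accuracy matches or exceeds the real one.
5. Confirm that shuffled accuracy is near 50%. If it is much higher, examine preprocessing, cut any surplus features and rerun. A steady shuffled average says nothing about the stability of real accuracy.
6. Calculate median accuracy across stills and test it against shuffled medians, since it can exceed 50% when the mean does not.
7. Report mean, median, shuffled accuracy and p values for every seed. If verdicts differ or the spread rivals the margin over chance, inspect stills scoring far below chance.

If all seeds are significant with a comparatively small spread, export the held-out scores and report the anxiety correlation for each seed. If significance flips, call the classification fragile and do not adopt any seed's scores as a stress measure.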